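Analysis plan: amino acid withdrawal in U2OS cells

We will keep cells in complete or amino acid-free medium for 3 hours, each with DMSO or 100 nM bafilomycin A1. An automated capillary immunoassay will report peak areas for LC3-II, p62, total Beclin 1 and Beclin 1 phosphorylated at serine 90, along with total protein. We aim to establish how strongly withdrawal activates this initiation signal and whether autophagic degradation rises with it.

**Primary endpoint.** For each sample, P will be the phospho-S90 area divided by the total Beclin 1 area. The withdrawal response will be P(starved, DMSO)/P(fed, DMSO). No bafilomycin sample will enter this ratio. Although the drug acts at the lysosome, this exposure also induces S90 phosphorylation in fed cells, apparently through reactive oxygen species. A treated reference would already be elevated and could make withdrawal look weak. Because the change occurs before lysis, capillary detection is as vulnerable as blotting.

**Drug effect.** We will report P(fed, bafilomycin)/P(fed, DMSO) separately. A peak in treated fed cells will not by itself count as evidence of exhausted medium or poor antibody specificity. We will not subtract it from treated starved samples, since the two effects may not add. Evidence for the drug response is qualitative and limited to a few cancer lines, so we assume no particular size.

**Oxidation control.** Separate fed cultures will receive 5 mM N-acetylcysteine for 1 hour before DMSO or bafilomycin. Loss of the drug-induced peak will support an oxidative cause. These cultures will stay out of the main comparisons because antioxidants may alter autophagy.

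**Degradation.** Within each medium, flux will be LC3-II with bafilomycin minus LC3-II with DMSO, both normalized to total protein. Mimicking S90 phosphorylation raises basal autophagy, so the drug might inflate the fed estimate. That bias is unproven, and we will cross-check against p62 loss in the DMSO samples.

**Contingencies.** If the drug effect approaches the withdrawal response, we will try shorter exposures and adopt one that still accumulates LC3-II with little phosphorylation. We will verify any doubtful peak using nonphosphorylatable S90A Beclin 1. Any replacement lysosomal inhibitor will first be tested for its own effect on S90.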